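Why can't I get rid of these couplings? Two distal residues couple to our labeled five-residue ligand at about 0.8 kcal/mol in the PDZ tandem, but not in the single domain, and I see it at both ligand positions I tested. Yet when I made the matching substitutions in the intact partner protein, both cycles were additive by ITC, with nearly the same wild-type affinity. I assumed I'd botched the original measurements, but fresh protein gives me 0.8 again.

Your couplings are probably real for the short labeled peptide. They reproduce, and the single domain is a good internal control. But coupling belongs to the whole complex, and the intact partner is a different ligand. Its flanking residues or a second contact may hold the tandem in one conformation, whereas the peptide may have to shift an equilibrium that your distal mutations affect. Similar wild-type affinities do not imply the same distribution of binding energy. Nor does agreement at two ligand positions mean the couplings will carry over, since both tests share the same length and label.

The next possibility is the label, which on a five-residue ligand could easily touch the neighboring domain. Less likely, the methods are reporting different things, for example if the peptide also binds the second PDZ.

I would run one complete cycle by ITC with the tandem and unlabeled, acetylated five-residue peptides, matching buffer and temperature. If the coupling survives, the ligands really differ, and unlabeled partner peptides of 10 to 15 residues, run with both the tandem and the single domain, will show whether the flanking sequence removes the difference between them. If those still couple in the tandem, look for a contact elsewhere in the partner. If it vanishes without the label, run the labeled peptides by ITC too. Coupling there implicates the dye, while additivity points to the original assay, and the stoichiometry should help reveal a second site.

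Check the propagated ITC error as well, since you need about 0.2 kcal/mol to distinguish zero from 0.8 convincingly. If these checks hold, report the coupling as dependent on ligand context, naming the peptide's length and label, and hold off on any general claim that the second PDZ rewires these residues.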